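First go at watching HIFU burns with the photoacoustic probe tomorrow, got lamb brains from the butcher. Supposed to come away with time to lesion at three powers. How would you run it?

I'd record continuously through long shots and watch for the focal signal turning downward while the HIFU is still on. Heat brightens the signal even without a lesion, but coagulation in brain can dim it, probably by scattering light away. Some setups show a rise instead, so confirm with shorter shots.

- Keep the brains chilled overnight, unfrozen. Bring 2 to 3 cm slabs to one starting temperature in degassed saline, easing air out of the folds.
- Mount over an absorber, with the focus 5 to 8 mm deep and in the imaging plane. Use one wavelength, around 780 nm, and matching goggles.
- On a spare piece, find a power that makes a lesion in about 10 seconds, then use roughly 0.7, 1 and 1.4 times that.
- Record 10 seconds of baseline, up to 30 of heating and at least 60 of cooling, saving the HIFU trigger and pulse energy.
- Do five shots per power, 10 mm apart, mixing powers across brains.
- Plot fractional change at the focus and in 0.5 mm rings around it, since the surroundings can outshine the core. Take the focal downturn as probable onset, checking that distant tissue stays flat. Failing that, try a change in slope, provided some signal change persists after cooling. Sudden erratic flashes suggest bubbles.
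- At fresh sites, stop at 0.7 and 1.3 times that onset, then cut and photograph with a ruler.

If there's no clear onset, use shots of 2, 5, 10, 20 and 40 seconds and report the interval in which whitening first appears. Aim for grey matter, where pale lesions show best.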